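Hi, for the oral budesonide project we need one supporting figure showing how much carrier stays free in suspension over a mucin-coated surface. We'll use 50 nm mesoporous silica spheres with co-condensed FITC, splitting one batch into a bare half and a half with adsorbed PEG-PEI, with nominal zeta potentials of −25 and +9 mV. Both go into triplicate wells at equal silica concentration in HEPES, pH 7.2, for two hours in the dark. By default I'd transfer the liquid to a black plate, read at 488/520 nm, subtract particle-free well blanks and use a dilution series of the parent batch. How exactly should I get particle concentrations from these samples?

Particles that bind mucin or settle leave the sampled liquid and are correctly counted as no longer suspended. Darkness limits bleaching, and particle-free mucin wells account for background from shed mucin. The difficulty lies in converting the remaining fluorescence into silica mass.

Both halves start with the same dye content, but fluorescein's brightness depends on its local pH. Negative silica concentrates protons near the dye, whereas PEI shifts that environment and can also alter quenching. At pH 7.2, fluorescein is close enough to its pKa for this to matter despite the HEPES. A parent-batch curve could therefore misread the coated particles. Separate curves would correct the initial difference, but not changes caused by mucin adsorption or polymer loss during incubation. Dissolving the silica in alkali puts the dye in a common environment and also removes particle scattering.

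Dye can also leave the particles before sampling. Co-condensation prevents simple desorption, but small mesoporous spheres can partly dissolve within hours at neutral pH, at a rate the coating may change. That released dye would be counted as free carrier.

Direct reading thus risks an apparent difference in mucoadhesion that is really dye chemistry, so concentrations should come from alkaline digests. Withdraw a fixed volume without disturbing the surface and split it, keeping one aliquot whole and centrifuging the other hard enough to clear 50 nm silica. Bring the whole aliquot and the supernatant to 0.1 M NaOH, digest in the dark until the signal plateaus, and read at 488/520 nm alongside identically digested blanks and parent-batch standards. Subtract the supernatant value from the total, convert to silica concentration with dilution corrections, and plot it as a percentage of each formulation's identically processed input.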